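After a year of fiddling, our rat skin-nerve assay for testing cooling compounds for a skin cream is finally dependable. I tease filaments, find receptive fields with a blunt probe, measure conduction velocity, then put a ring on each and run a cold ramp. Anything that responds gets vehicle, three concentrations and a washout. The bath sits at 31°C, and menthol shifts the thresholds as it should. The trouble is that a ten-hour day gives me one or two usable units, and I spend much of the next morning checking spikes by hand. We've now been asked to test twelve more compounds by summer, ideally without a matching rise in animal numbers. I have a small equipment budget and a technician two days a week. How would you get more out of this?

I'd screen all twelve by calcium imaging in TRPM8-expressing cells, with untransfected controls, and take only the best three or four to skin. Use DRG cultures if the mechanism is unknown.

- Search with cold buffer, a chilled rod or ice held just above the skin, since your probe misses mechanically insensitive cold fibers and can overlook sparse, strong mechanosensitive ones. Try the bath at 33 to 35°C, as 31°C may obscure the most sensitive, and recheck your menthol control there. Measure conduction velocity last.
- Record thicker filaments containing two or three distinguishable units with separate fields.
- Spend the budget on a second channel and template spike sorting, validated against your hand-checked files. Cooling changes spike shape, so still check the coldest stretch.
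- Have your technician prepare solutions and the second leg, held in cold, oxygenated buffer.

Use one compound per field, since washout is often incomplete, and finish with menthol. Test the winners epidermis side up in the cream base to check penetration.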